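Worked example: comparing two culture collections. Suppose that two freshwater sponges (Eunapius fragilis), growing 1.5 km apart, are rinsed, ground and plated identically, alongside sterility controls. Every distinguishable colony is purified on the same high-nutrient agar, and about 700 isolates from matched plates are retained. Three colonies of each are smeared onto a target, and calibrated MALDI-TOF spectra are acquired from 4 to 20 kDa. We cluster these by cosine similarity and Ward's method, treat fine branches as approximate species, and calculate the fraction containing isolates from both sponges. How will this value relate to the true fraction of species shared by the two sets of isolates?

If I follow one bacterium, it is rinsed, ground out of its sponge and made to grow on agar. Many of its companions never manage that, but they do not affect a question about the isolates actually retained. By the time it is purified, its descendants have spent many generations on the same rich medium as every other isolate, so any physiological memory of the sponge is gone. On the target, drying and matrix treatment stop its activity, and I mostly see ribosomal and other abundant proteins whose masses are set by its genes.

I do wonder about its wait on the plate. An ageing Bacillus colony may sporulate and give a different spectrum, splitting one species across branches. To lower the overlap substantially, that would have to affect many species or differ systematically between sponges. With matched handling and three colonies per isolate, I expect it to disturb only a minority of branches.

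I also consider where the tree is cut. Very close species can merge, tending to raise the overlap, while distinctive strains can split, tending to lower it. These errors need not cancel, but this mass range generally resolves bacteria at about species level, which is all that is being claimed.

I therefore expect the fraction of mixed branches to be a reasonable approximation of the fraction of species shared by the two isolate sets, with some dependence on the cut height. It describes these cultured collections, rather than the sponges' complete microbiomes.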